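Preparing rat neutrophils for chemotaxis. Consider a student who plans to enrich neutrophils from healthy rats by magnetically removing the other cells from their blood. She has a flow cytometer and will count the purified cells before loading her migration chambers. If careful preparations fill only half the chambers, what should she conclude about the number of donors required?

A hasty calculation would double the donors, treating the cells recovered as all the cells available. Selection tends to remove anything attached to its targets, so neutrophils carrying platelets might be discarded. In mice expressing human FcγRIIA, limited evidence shows that untreated donors can yield far fewer neutrophils than platelet-depleted ones, although depletion might act by raising circulating counts. In rats, this is only a risk to check.

Stain the starting blood and the product with rat neutrophil and platelet markers. Calculate recovery as total neutrophils recovered divided by total neutrophils loaded, and record the platelet-positive share at both stages. Good recovery means that selection is losing little. Poor recovery with few starting aggregates calls for attention to the kit and handling.

If aggregates are common, EDTA or P-selectin blockade on a split sample is cheap but unproven, and must be compatible with migration. Should yield remain limiting, pilot platelet depletion before bleeding, using a rat-appropriate reagent and control-treated donors. Verify depletion, watch for bleeding, and continue only if yield per mL improves without altering activation or chemotaxis.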